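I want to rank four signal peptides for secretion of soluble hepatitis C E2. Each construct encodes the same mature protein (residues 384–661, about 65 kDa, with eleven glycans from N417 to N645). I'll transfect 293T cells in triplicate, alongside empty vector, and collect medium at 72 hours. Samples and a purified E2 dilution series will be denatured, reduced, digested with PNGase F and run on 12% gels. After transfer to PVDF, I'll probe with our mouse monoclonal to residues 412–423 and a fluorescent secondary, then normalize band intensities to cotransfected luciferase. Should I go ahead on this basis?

A weak band is supposed to mean poor secretion, but it could also mean that my antibody no longer recognizes the protein. PNGase F converts each glycosylated asparagine to aspartate, and my 412–423 epitope contains the N417 site and ends at the next one, N423. Digestion will therefore put up to two new negative charges into the very sequence I am detecting. Some antibodies would tolerate that, or even bind better without the glycans, and I don't know how ours behaves.

A complete loss of binding would be obvious because the digested standard would vanish too, although I would have spent the transfections finding out. Partial loss is more awkward. Identical mature sequences should suffer equally, provided glycan occupancy is the same, but signal peptides might influence occupancy, particularly so near the N terminus. Sites that were never glycosylated keep their asparagine, so the antibody could favor that minority, and my brightest construct might simply be the least completely glycosylated. The dilution series would not correct for that.

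The other explanations for unequal bands trouble me less. Luciferase and triplicates cover transfection differences, empty vector identifies background from the medium, and the standards define the linear range. Incomplete digestion would show as species above the expected band of roughly 31 kDa. Denaturation and reduction should do no harm to a linear epitope.

Before transfecting, I'll blot matched dilutions of purified E2 with and without PNGase F, integrating the whole glycosylated smear for comparison. If the digested protein gives a comparable or stronger signal, I'll proceed as planned. If its signal drops substantially, I'll keep the digestion and switch to an antibody against a linear E2 epitope that contains no glycosylation site.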